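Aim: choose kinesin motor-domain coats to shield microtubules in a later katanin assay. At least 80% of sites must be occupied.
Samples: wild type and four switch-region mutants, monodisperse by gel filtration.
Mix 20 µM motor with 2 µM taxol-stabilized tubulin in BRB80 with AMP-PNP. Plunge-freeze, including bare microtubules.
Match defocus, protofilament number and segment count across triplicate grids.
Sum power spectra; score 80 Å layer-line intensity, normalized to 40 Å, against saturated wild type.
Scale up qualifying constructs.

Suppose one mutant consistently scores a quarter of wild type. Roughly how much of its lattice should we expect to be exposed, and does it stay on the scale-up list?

The 80 Å layer line registers density that repeats regularly once per tubulin dimer. You want it to count occupied sites, which requires each bound mutant head to contribute as much ordered density as a wild-type head.

If that holds and binding is random, amplitude grows with occupancy and intensity with its square. A quarter of the signal then suggests about half the sites occupied and half exposed. That is approximate, since motors also contribute at 40 Å, and segregation into coated and bare microtubules could push the exposed fraction toward three quarters.

Matching defocus, protofilament number and segment count removes the main imaging explanations, consistency across grids argues against a freezing accident, and gel filtration makes aggregation unlikely. None of these establishes that a bound head sits rigidly. The switch regions couple nucleotide state to the motor's conformation and its grip on tubulin, so AMP-PNP may not lock this mutant as it does wild type. A head that stays attached but rocks among orientations occupies a site while contributing less to the layer line.

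The concentrations make that possibility worth taking seriously. At least 18 µM motor remains free, so half occupancy would imply a dissociation constant near 19 µM, whereas anything below about 4.6 µM gives 80% coverage. Wild type with AMP-PNP typically binds at submicromolar concentrations. A switch mutation could weaken binding that much, but it could also leave a nearly full, mobile coat. The score therefore cannot tell you the exposed fraction, which might be half or more, or almost nothing.

Keep the mutant provisionally, and settle it by cosedimentation before scaling up. Use the same concentrations, buffer and nucleotide, pellet through a cushion, and quantify motor per tubulin dimer against wild type, subtracting a motor-only blank. If it reaches 0.8 per dimer, it meets your occupancy requirement and stays on the list despite the weak layer line. If it falls clearly short, drop it.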